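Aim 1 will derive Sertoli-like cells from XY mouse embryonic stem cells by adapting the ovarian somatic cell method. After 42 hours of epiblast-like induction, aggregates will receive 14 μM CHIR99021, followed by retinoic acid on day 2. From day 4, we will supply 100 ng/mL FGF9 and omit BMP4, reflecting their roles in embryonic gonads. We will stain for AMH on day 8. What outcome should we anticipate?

The proposal adjusts the final medium as though the cells arrived there without a history. When a pathway is driven hard to make progenitors, and also favours one of their descendants, its influence may carry into later stages and outweigh the cues offered there.

The pathway in question is WNT, activated by CHIR99021. Persistent feminization by that treatment is a hypothesis, but the parent method does give ovarian-like cells from XY lines, and 100 ng/mL FGF9 does not substitute for inhibiting WNT. I would anticipate little AMH. Omitting BMP4 adds an untested change to the gonadal induction medium, so a failure would also be hard to interpret.

I recommend a different day 4 medium: 20 μM IWR1, 20 ng/mL BMP4 and just 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. The initial CHIR99021 should remain because it drives Nr5a1 induction. Although BMP promotes ovarian fate in embryos, it need not be removed here. With WNT inhibition as the only change in signalling, the authors can expect functional Sertoli-like cells at about day 8.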